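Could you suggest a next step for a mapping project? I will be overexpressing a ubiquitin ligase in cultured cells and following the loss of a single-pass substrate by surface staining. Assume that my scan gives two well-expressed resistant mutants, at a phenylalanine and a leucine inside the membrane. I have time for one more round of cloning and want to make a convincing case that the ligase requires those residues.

Most people would try gentler substitutions at the same positions and show that a different ligase still works. Those results would not settle the matter. A conservative, ligase-specific mutation can cause resistance even where the native side chains can be replaced together without loss of downregulation.

Spend the round on a substrate whose membrane-spanning segment is entirely valine, with its length and neighboring regions preserved. As you can clone only once, also make versions with the phenylalanine and leucine restored, singly and together.

Measure surface levels of the all-valine protein, wild type and one resistant mutant after two days with or without ligase. Should the all-valine protein be downregulated, neither residue is required. Should it express poorly, it tells you nothing, and until you can try another scaffold you should report only that your two substitutions impair downregulation.

Should it reach the surface and resist, check that a second ligase still removes it, and run the restored versions. Build your case on that resistance and on any rescue, including a modest one.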